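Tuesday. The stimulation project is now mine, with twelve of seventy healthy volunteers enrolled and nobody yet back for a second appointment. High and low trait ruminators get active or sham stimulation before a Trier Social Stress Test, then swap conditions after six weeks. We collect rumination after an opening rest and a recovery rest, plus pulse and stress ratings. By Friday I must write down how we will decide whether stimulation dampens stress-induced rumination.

First, will there be anything to dampen when people come back? My instinct is to expect a smaller response, but reliable increases over opening rest can all but disappear, even in high ruminators, of whom some two fifths might respond initially. Pulse and stress can rise regardless, so they won't reassure me.

I'll redo the simulations with 2–5% reliable increases on return, spanning zero to about 12%, and with flat and negative mean changes. Starting afresh, I'd choose parallel groups and a single exposure. As we're under way, I'll prespecify the first-appointment comparison between groups and work out its power.

The urgent amendment is a rumination rating right before the stressor. Perhaps a third of high ruminators will finish their return appointment reliably below their opening score, and I'd be tempted to call that relief. Yet they might have settled beforehand and then risen under stress. I'll keep the opening rating too, with matched rests, because the added one doesn't follow rest. Completed appointments will lack it, which I must report.

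For each person I'll divide post minus pre by SD × √(2 × (1 − r)), taking SD from baseline and r as scale reliability, and holding that denominator fixed across appointments. Above 1.96 is an increase, below −1.96 a decrease, and anything else is unchanged. I want all three counts for both baselines, split by appointment and trait group. Chance supplies about 2.5% at each end.

Do people start higher on return? That would hint at anticipation, so I'll compare baselines. I'll also plot raw scores by appointment and model treatment order, since an active-minus-sham difference that flips with order suggests a visit effect. If both baselines show chance-level increases and no mean rise on return, those data say little about prevention.

These expectations rest on one laboratory's mostly young, female volunteers, and the early dip isn't confirmed for return visits alone. My plots will have to check it.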